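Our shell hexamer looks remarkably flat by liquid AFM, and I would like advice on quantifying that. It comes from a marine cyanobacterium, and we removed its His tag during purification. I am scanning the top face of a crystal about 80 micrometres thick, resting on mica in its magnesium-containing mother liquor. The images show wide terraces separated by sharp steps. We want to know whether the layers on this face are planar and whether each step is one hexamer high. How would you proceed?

Flatness deserves suspicion when a single, weakly associated protein sheet lies directly on mica. Adhesion may then suppress bending, particularly if an untagged protein was made to bind with magnesium and heavy loading. Retaining a flexible cationic tag can give such a sheet room to curve.

Your terraces sit on 80 micrometres of crystal, many thousands of layers away from the mica. Their shape is set by crystal packing, so ordinary terrace analysis is appropriate and you have no reason to restore the tag.

Keep the crystal in mother liquor, check the height calibration, and scan gently. Remove tilt by fitting a plane to one terrace and subtracting it from the whole image. Avoid higher-order flattening, which could erase real relief. Inspect profiles along each terrace, and repeat with the scan direction rotated to help identify instrumental distortion. Measure the height differences between neighbouring terraces and compare them with the hexamer's structural thickness. If the profiles are level within noise, report that the layers are planar in this crystal form.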